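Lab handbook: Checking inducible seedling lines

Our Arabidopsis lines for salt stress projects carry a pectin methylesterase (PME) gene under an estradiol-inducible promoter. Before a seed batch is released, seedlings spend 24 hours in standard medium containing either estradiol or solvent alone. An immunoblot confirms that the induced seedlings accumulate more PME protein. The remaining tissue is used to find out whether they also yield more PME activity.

Comparing extracts on a common plate can miss a treatment such as salt, which appears to stimulate existing enzyme through ionic conditions that extraction replaces. Here the treatment increases the amount of enzyme. That difference survives extraction, so use the ordinary comparison.

1. Prepare at least three independent extracts per group in the same buffer, so that biological variation can be estimated.

2. Pour one batch of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. This gives every sample identical reaction conditions.

3. Load 5 µg protein per well in equal buffer volumes, because buffer ions can affect PME.

4. Include boiled extract to reveal any staining that is not enzymatic.

5. Incubate overnight at 37°C and stain with ruthenium red, which marks de-esterified pectin.

6. Compare halo areas between induced and solvent groups. Release the batch if induction consistently enlarges them, since that shows greater extractable activity.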